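The fluorescent gelatin assay is meant to measure how much matrix cancer cells digest, using the dark area they leave in a glowing coating. I read that some treated cells rip the coating away, probably through stronger traction, so that mechanical damage is scored as enzyme activity.

Printed gene-delivery arrays are meant to give each island of cells a single construct. A rinse just before or after seeding can increase mixing between islands, perhaps because the current carries vector or barely settled cells along. Both readouts trust material to stay put while a force acts on it.

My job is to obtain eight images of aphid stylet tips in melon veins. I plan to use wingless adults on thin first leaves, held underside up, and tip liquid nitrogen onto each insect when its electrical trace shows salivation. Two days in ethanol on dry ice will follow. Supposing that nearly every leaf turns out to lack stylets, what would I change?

I too am relying on something delicately anchored to hold its place under force. When it slips, the final image no longer shows the original arrangement. My aphid matches the gelatin or the settling cells, and my pour matches the traction or the rinse. The stream tends to sweep the insect off, stylets included, and I might wrongly blame my dissection or the trace.

Unlike the rinse, my pour is essential, so I would put the blade in its way. I would fix leaf and wire to one holder, rotate it until the aphid hangs below, and pour on the upper face. I would search leaves without bodies too, since these usually snap off and can leave stylets embedded. Retention will still be only a third to a half, so eight images need 16 to 24 freezes, plus spares for dissection.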